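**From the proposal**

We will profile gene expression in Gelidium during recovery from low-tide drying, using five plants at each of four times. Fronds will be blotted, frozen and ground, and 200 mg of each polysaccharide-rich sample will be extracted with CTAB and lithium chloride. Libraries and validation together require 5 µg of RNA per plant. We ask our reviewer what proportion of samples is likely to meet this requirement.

**Review**

The method appears to rest on the most plentiful constituent of the tissue, which need not be the one that limits recovery. Where the real threat is decay or loss of the target, a protracted effort to remove that constituent makes matters worse.

For Gelidium, the limit is probably RNase activity and loss during precipitation. I would expect CTAB to give from a few tenths of a microgram to about two and a half, so few samples, if any, would qualify. The shortfall could easily be misread as damage from drying.

Please substitute rapid guanidine lysis and a silica column. In agar-producing reds, this recovers roughly four or more times as much, around 10 µg from your sample size, and integrity is generally higher. The case for CTAB comes chiefly from brown seaweeds laden with phenolics, and does not extend to everything rich in polysaccharide. A standard plant RNA column kit with DNase treatment will do.

The evidence is thin and yields may vary with condition, so include triplicate pilot extractions of both hydrated and dried fronds. Require 5 µg and a 28S/18S ratio of at least 1.0 before committing the twenty plants.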